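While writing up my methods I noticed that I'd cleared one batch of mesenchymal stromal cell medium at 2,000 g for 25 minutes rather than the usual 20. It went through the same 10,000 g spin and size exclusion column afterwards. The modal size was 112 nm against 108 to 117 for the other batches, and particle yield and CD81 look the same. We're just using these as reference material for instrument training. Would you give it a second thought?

No, I'd use that batch as it is. The 2,000 g spin removes dead cells and large debris, and five extra minutes will have a negligible effect on small vesicles, especially with a 10,000 g spin afterwards. Your modal size sits within the range of the other batches, and yield and CD81 agree, so there is nothing to repeat. Just note in your methods that one batch was cleared for 25 minutes, and carry on with the training.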